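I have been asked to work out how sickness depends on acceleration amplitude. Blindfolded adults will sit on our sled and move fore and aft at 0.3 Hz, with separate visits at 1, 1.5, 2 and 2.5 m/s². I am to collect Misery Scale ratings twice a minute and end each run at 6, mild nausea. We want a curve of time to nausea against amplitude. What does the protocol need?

My first instinct is to promise volunteers nothing worse than mild nausea, but that would be false. Across several visits with this motion, around one person in four retches or vomits on some occasion within half a minute of saying 6. Frequent ratings don't remove the problem, and the scores can climb smoothly or flatten beforehand.

So the consent form has to name vomiting, and I need a bag each rider can find by touch, with cleaning materials nearby. The chance on any single visit is less clear. I'll budget generously for a cleanup every fourth run, including at 1 m/s².

In the pilot I'll teach that 6 means the very first mild nausea, provide a separate stop button, and ask "Any nausea, yes or no?" with every rating. I'll watch for five minutes afterwards, then ask when nausea started and how bad it was at the stop.

Ending at 4 or 5 might spare people, but that hasn't been shown, and it would remove my outcome. I'll keep 6 and equip all four conditions for vomiting.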